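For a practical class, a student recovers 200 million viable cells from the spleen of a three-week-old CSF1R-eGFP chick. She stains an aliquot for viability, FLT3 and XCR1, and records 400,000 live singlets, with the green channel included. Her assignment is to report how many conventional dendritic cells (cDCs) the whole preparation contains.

Question 1: Most people would select green cells first. Why does that fall short?

Answer: It misses approximately 20% of cDCs, which have ordinary surface CSF1R levels but scant or absent eGFP.

Question 2: How should she count?

Answer: She should gate FLT3-high XCR1-positive events among all live singlets, divide by 400,000 and multiply by 200 million.

Question 3: When is eGFP useful?

Answer: It describes the cDCs once they are counted. She should measure her chick's non-green share, since the usual estimate is provisional, and keep those cells in the total.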